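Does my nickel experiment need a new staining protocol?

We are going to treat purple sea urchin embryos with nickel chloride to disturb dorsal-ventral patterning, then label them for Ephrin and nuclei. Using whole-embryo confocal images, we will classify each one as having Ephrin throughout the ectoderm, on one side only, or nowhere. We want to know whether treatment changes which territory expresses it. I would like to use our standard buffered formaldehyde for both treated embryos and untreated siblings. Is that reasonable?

Your standard protocol suits this experiment.

There is a circumstance in which I would change it. If you wanted to know which part of a dorsal cell carries Ephrin, you would need fixation in PEM, a buffer that stabilizes the cytoskeleton. In those preparations, most of the visible staining is on cytonemes, very fine processes that extend from the basal side of the ectoderm into the blastocoel. Plain buffered formaldehyde and cold methanol don't reveal these, although the evidence for that is sparse and qualitative. Someone studying subcellular location could therefore wrongly conclude that the ligand is all on cell bodies.

What settles your case is that you are classifying whole territories. Formaldehyde, methanol and PEM all label the tissue that expresses Ephrin. You can tell whether a stretch of ectoderm is positive from its cell bodies, and none of your three classes depends on seeing a basal process.

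So run it in the ordinary way.

1. Collect treated embryos and untreated siblings together, and fix both in your buffered formaldehyde for your normal time.
2. Wash in PBS, block, and stain for Ephrin and nuclei, handling both groups alike.
3. Image through each embryo with the same settings, so that you can assess both sides.
4. Confirm that the untreated embryos have positive dorsal ectoderm and negative ventral ectoderm. The ventral side lacks the ligand, so it shows you what background looks like.
5. Assign each embryo to a class and compare the proportions between groups.

When you write it up, describe which ectoderm expresses Ephrin under each condition. Leave out claims that the protein is restricted to cell bodies or that nickel removes cytonemes, since this preparation cannot support either. Your question needs neither claim, so go ahead with buffered formaldehyde.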